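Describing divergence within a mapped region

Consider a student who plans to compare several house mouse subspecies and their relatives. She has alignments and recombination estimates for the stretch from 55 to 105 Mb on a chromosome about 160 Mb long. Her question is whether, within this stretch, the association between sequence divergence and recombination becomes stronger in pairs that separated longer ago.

Such data arise as separated lineages accumulate substitutions at rates that vary along the chromosome. Averaging the differences per site between their sequences gives dXY for each window, and its covariance with recombination depends on which windows are included.

This matters when ends and interior are mixed. A great ape chromosome provides an example: its fast-diverging, highly recombining ends make the covariance positive and rising with split time, although the middle half shows a negative, falling one. Agreement between laboratories is incomplete, and someone with whole mouse chromosomes would need to look for the effect by analysing both spans.

The middle half of the student's chromosome runs from 40 to 120 Mb. Both her data and her question fall inside it, leaving no ends to remove.

She should therefore compute each pair's covariance in 1 Mb windows and regress it on split time. Resampling the same genomic blocks for every pair supplies an interval that respects their shared data. She uses all fifty windows and reports one slope for the stretch.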